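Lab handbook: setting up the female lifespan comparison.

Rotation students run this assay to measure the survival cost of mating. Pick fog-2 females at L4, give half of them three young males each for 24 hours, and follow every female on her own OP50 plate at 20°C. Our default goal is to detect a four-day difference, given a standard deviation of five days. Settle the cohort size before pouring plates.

Fewer than half of these females may die of old age. Virgins can lose over half their number to vulval rupture. Brief mating almost removes that risk, but about half then hatch progeny internally. Wall desiccation is rare.

1. Calculate 16 × (standard deviation/difference)², here 25 deaths per group. This gives about 80% power at two-sided 5% significance.
2. Divide by 0.40–0.45, giving 56–63 females, or by 0.33 for caution. This step matters most, because hermaphrodite rates understate losses roughly eightfold.
3. Add spare pairings, because some matings fail.
4. Define rupture beforehand as intestine protruding through the vulva, and log every loss by day and cause, so that scorers agree.
5. Check retention in a pilot followed to the last death, because results are mixed across labs and ruptures can occur late.
6. Tabulate causes by group, since equal totals can hide different selection.
7. Label retained lifespans as conditional on escaping rupture and hatching. Compare again with both counted as deaths, because censoring them may bias the answer.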